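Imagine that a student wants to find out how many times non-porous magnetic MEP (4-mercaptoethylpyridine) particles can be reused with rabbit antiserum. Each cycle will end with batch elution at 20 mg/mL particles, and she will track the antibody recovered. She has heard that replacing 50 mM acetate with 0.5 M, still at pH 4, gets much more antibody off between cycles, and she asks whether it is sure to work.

**1. Is success certain?**

It is likely, but results are not consistent across labs. Expect one elution to remove about three-quarters, at reduced purity, versus under a fifth with 50 mM.

**2. Why does that matter for reuse?**

Unreleased antibody enters the next cycle, so poor elution could be mistaken for wear.

**3. What should she do first?**

Before lowering the pH, she should compare both strengths on equally loaded aliquots, measuring antibody specifically, purity and eluate pH. If 50 mM leaves too much behind, she should end every cycle with two 0.5 M elutions at 20 mg/mL.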